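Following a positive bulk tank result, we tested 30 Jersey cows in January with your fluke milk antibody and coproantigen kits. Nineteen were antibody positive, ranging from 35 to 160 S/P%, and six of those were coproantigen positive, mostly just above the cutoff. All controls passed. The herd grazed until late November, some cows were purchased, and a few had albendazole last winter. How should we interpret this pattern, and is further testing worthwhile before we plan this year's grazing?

The pattern suggests widespread exposure (63%), with current, probably light, infection in about a fifth of the cows tested and possibly more. It need not implicate their current pasture, since flukes acquired as heifers can apparently keep many untreated cows positive for years. Nothing points to a kit problem: the controls passed, and all six antigen positives were also antibody positive.

The other thirteen antibody positives most likely have burdens below the antigen detection limit or antibodies left from cleared infections. Some may carry young flukes from November, since coproantigen takes roughly six to eight weeks to appear. The S/P% is not a dependable measure of an individual's burden. Last winter's albendazole explains little, because it kills only adult flukes and the cows have grazed a full season since.

One more round is worthwhile. From late February, at least 12 weeks after housing and before any dosing, repeat coproantigen on the nineteen and add sedimentation of at least 10 g of faeces. Eggs or rising antigen confirm active infection without dating it, while negatives on both suggest past or very light infection. Ask the laboratory to distinguish rumen fluke eggs.

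For grazing, the main question is where the fluke was acquired. Split your existing results into homebred and purchased cows, and plot S/P% against age. Values declining with age, with few eggs, suggest persistence. Consistently high values in old cows, with strong antigen results and several shedders, suggest reinfection. This is only a guide, so retest the eleven negatives at turnout and housing. Conversion over that period implicates the milking pasture if dry-cow grazing is excluded.

Serum antibody tests on about ten homebred youngstock from each grazing group will show whether their fields have been infective. If only heifers acquire infection, focus grazing changes and treatment on them. If only purchased cows are positive, concentrate on treating them and quarantining future arrivals.

If infection is confirmed, or you cannot retest, plan treatment with your vet before turnout to reduce pasture contamination. The flukes will be adult by then, so oxyclozanide or albendazole is suitable where licensed, observing milk withdrawal and pregnancy restrictions. Dose by weight, since Jerseys are easily overdosed, and recheck antigen positives two to three weeks later. Fence off wet areas or avoid them from late summer, and follow bulk milk antibody every three to six months, expecting it to fall slowly.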